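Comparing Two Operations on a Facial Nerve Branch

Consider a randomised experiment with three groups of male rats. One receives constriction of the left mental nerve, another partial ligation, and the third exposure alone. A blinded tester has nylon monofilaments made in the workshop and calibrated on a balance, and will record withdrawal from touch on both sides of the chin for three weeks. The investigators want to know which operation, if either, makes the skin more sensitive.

Paw technique fails here because rats investigate anything approaching the face. Feeding occupies them, but thresholds during feeding average about 16–32 g, so a series ending at 15 g truncates many readings.

1. Calibrate filaments to 1.6, 2, 4, 8, 15, 26, 33 and 40 g.
2. Train rats for about 12 days to rear and eat sweet biscuit continuously from your fingers. Remove it whenever they snatch, since snatching resembles withdrawal. Submissive animals may need a cagemate present.
3. Collect three baselines and confirm that they lie within range. Expect to exclude about 5% for refusing food or always responding to the weakest filament.
4. With ethical approval, fast rats overnight, test in the home cage, and feed them afterwards. Keep fasting and rewards constant, and skip the first postoperative day.
5. Starting at 8 g, press perpendicular to the skin, away from the midline, until the filament bends. Flinches and fast withdrawals are positive. Slow turning or sniffing is negative. Repeat doubtful trials.
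6. Go down after positives and up after negatives, gathering six responses around threshold per side. If nothing works, assign 40 g and flag it.
7. Calculate grams as 10^(X + kδ), where X is log10 of the final force, δ is 0.20, and k comes from Dixon's table. Alternatively, fit a cumulative normal against log force with standard deviation δ and take its midpoint.
8. Compare each side with its own baseline and with shams.

The last step can reverse the conclusion. After constriction, the uninjured threshold can roughly double while the injured one holds steady, imitating hypersensitivity.

Neither operation necessarily causes mechanical hypersensitivity. Consider also timing grooming for one minute after an ethyl chloride chin swab in fed, resting rats, more often than weekly because effects may be brief.

Evidence is limited to males in one laboratory over three weeks, so inspect your own baselines and shams. The range may not suit rats that are not eating, and appetite changes can confound it.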